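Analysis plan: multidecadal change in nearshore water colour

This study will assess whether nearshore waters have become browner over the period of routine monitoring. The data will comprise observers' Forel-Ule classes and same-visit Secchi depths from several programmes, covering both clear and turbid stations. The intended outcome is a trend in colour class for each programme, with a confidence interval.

We will verify that turbid samples reach the upper colour classes throughout each record before fitting trends. Historical series can lack classes 12-21 for years despite turbid water, and a trend spanning the end of that period risks confusing altered methods with browning. Neither valid values nor an overall correlation with Secchi depth excludes this. The pattern rests on sparse coastal evidence, so each programme will be examined separately.

1. Values outside 1-21 will be removed.

2. The central check will be a table giving, by programme and year, the number of samples with Secchi depth of 2 m or less and the number of those in class 12 or above.

3. Programmes with high classes throughout will proceed to ordinary trend fitting, since a missing Ule set, the yellowish-to-brown half of the scale, is unlikely there. Where turbid samples are rare, we will state that the check is uninformative.

4. A run of years with many turbid samples and almost no high classes will be designated suspect. It will end when high classes begin to appear consistently. Isolated earlier readings will not end it.

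5. We will seek equipment records for that period. Crews may rarely have used the Ule set, or turbid water may have been greener, and the table cannot decide between these. Logs that omit equipment will not count as evidence of unchanged practice.

6. Unless records establish which sets were used, colour will be fitted with and without the entire suspect period. Neither fit will be presented as corrected. Any bias is of unknown size, and exclusion may remove real change without validating later years.

7. Secchi trends will be reported as changes in clarity, which cannot demonstrate browning. We will inspect recording precision, because whole metres can mask change at depths of 1-2 m.

For every programme with an unexplained boundary, the report will show both colour fits side by side and state that browning across it is unresolved.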